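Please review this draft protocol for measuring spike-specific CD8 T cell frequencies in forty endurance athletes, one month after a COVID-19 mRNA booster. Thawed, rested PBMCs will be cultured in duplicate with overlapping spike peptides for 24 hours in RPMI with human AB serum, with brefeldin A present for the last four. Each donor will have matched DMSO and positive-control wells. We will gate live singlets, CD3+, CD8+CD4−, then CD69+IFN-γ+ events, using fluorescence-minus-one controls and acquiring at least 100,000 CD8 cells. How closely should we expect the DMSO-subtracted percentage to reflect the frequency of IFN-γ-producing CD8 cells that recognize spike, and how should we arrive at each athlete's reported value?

Reading the subtracted percentage as a spike-specific frequency assumes that the events are real, that enough are counted, and that every additional responder in the peptide well recognized a peptide. The viability, singlet and lineage gates, with fluorescence-minus-one controls, largely settle the first point. Counting is adequate too: a 0.1% response among 100,000 CD8 cells gives 100 events, with about 10% sampling error before subtraction. Any baseline activation from hard training should appear in the matched DMSO wells.

The last assumption is weaker, because secretion continues for twenty hours before brefeldin A is added. A month after boosting, spike-specific CD4 and CD8 cells will release IL-2, TNF and IFN-γ and activate monocytes, which can supply IL-12, IL-15 and IL-18. These signals can induce both CD69 and IFN-γ without peptide recognition, particularly in MAIT cells, but also in some γδ and conventional memory T cells. Many MAIT cells are CD3+CD8+CD4− and would fall inside the proposed gate.

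DMSO subtraction cannot remove this contribution, since the cascade starts only where peptide is present, and the positive control shows only that cells can respond. For illustration, if MAIT cells made up 5% of CD8 cells and 2% of them responded, they would add 0.1 percentage points, as much as a plausible true response. MAIT abundance and CD4 responses both vary among donors, so even the ranking of athletes could change while duplicates agreed perfectly.

The draft therefore carries a substantial risk of overestimating the specific frequency by a different amount in each athlete, and it should be changed before the samples are used. Stimulate for about six hours, with brefeldin A added within the first hour or two, which allows direct peptide responses while curtailing the cytokine relay. Also add Vα7.2 and CD161 to exclude MAIT cells from the responder gate. Each athlete's reported value should be the mean frequency of non-MAIT CD69+IFN-γ+ events in the peptide duplicates minus the identically gated DMSO value, expressed as a percentage of total CD8 T cells.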